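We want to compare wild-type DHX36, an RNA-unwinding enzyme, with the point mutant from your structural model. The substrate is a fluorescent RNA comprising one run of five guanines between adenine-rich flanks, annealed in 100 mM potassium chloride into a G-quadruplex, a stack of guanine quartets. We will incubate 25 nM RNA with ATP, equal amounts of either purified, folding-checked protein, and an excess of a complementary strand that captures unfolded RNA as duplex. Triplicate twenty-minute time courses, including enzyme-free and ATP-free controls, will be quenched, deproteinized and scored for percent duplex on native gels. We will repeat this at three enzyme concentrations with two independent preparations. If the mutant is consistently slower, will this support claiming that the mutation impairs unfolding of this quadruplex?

A single run of five guanines cannot fold into a quadruplex alone, so the annealed substrate will consist of four parallel strands with adenine-rich tails. Such a complex could in principle fall apart on dilution to 25 nM and enter the duplex band without help. However, five stacked RNA quartets formed in potassium dissociate extremely slowly compared with a twenty-minute assay. Any strands that never assembled, or that the capture strand pulls away, will appear in the enzyme-free control and contribute the same background for both proteins.

Once DHX36 loads on a 3′ tail and separates the strands, they could return to quadruplex and escape being counted. That requires four strands to meet at nanomolar concentration, which is negligibly slow beside pairing with an excess complement. The enzyme might instead bind the capture strand or unwind some product, but DHX36 strongly prefers parallel quadruplexes, both proteins face the same competitor, and any RNA released from duplex would be captured again. Percent duplex should therefore track unfolding.

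At the quench, protein remaining on the RNA could shift bands or hold material in the wells, but deproteinization removes it. Losses during handling largely cancel because duplex is scored as a fraction within each lane.

The protein stocks could also bring in a nuclease or differ in their share of damaged molecules, making equal amounts unequally active. Degradation would show on the gels, including the ATP-free lanes. Folding checks and two independent preparations make a bad batch an unlikely explanation for a consistent difference, while three concentrations show whether it persists across doses. Weaker binding or poorer ATP use caused by the mutation would be mechanisms of impaired unfolding, and the claim does not need to distinguish them.

Yes, a consistently slower mutant would support, with good confidence, the claim that the mutation impairs unfolding of this quadruplex. Go ahead as planned.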